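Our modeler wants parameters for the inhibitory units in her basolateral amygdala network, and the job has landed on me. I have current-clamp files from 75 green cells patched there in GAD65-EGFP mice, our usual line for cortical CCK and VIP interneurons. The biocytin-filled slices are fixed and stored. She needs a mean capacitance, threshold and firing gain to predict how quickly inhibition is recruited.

Averaging all 75 would probably build excitatory cells into her inhibitory units. Despite its cortical selectivity, this line appears to label principal neurons in this nucleus, around a third of the green population. The evidence is slim, so I will count CaMKII overlap with EGFP in several of our own mice. Then I will process the fills. Spiny, pyramidal-like, CaMKII-positive cells count as principal, and sparsely spiny cells with VGAT-positive boutons count as interneurons. Her parameters will come from confirmed interneurons, with a second set showing what including unresolved cells changes.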